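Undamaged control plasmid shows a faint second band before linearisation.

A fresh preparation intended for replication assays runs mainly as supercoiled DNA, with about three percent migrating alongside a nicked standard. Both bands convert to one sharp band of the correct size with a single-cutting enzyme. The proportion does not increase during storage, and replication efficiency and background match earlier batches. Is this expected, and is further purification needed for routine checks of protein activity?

Yes, this is expected, and no further purification is needed. The faint band is almost certainly open circular plasmid, produced by occasional nicking during lysis and handling. About three percent is a good result, as preparations that are at least 90 percent supercoiled are generally considered suitable for this kind of work.

Your checks already answer the useful questions. Conversion to one sharp band of the right size shows that both bands are forms of the same plasmid, the stable proportion argues against nuclease contamination, and normal replication and background show that it is not affecting the assay. A supercoiled dimer can run in a similar position and gives the same digest, but that would not matter at this level either. Another purification would cost material and could introduce as many nicks as it removes.

Go ahead and use it. Store aliquots in TE at minus 20 degrees, avoid repeated thawing, and keep the gel image as a reference for later batches. Include your usual control lacking an initiation factor or helicase, since that will reveal any synthesis starting at nicks.

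I would only revisit the preparation if the nicked fraction climbed beyond roughly ten percent, the background rose, or you moved to an experiment in which rare nicks matter, such as measuring nicking activity. In that case, treat some with T5 exonuclease and clean it up, or use a caesium chloride gradient for a large batch.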